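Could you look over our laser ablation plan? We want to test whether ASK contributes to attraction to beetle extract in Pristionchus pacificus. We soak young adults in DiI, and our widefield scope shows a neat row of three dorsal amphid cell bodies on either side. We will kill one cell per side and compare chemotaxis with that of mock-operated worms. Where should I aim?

Most people would aim at the first cell in the row, where ASK sits in C. elegans. In your species, that shot would probably kill ADF. The putative ADF fills with DiI while ASI stays dark, so a familiar-looking trio most likely reads ADF, ASK, ADL from the front.

Establish the target in pilot animals before you fire. Find the axon that avoids the amphid commissure, meets the nerve ring from the side and splits dorsally and ventrally. It belongs to ADL and should lead back to the last cell. DiO provides a second check, because it enters only ADL within this row. Then aim one cell forward, at the middle cell. Ppa-odr-3 should label that cell, whereas Ppa-odr-7 should label its anterior neighbor, whose dendrite ends in two cilia on a swollen base.

After surgery, confirm that both flanking cells survived. Report the target's position along with the name ASK, since the homology rests on anatomy and remains provisional.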